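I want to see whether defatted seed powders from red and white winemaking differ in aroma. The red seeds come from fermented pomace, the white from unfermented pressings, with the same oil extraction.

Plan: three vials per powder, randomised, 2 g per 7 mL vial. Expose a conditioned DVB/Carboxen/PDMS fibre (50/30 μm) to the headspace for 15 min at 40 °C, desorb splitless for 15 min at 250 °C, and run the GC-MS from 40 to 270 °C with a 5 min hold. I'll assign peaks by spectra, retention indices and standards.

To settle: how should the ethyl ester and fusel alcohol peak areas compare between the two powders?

Ethyl esters and fusel alcohols are mainly yeast products. Your red seeds sat in fermenting must and could absorb both, whereas the white seeds were removed beforehand, so the starting difference should be large.

How much survives drying and defatting is the first question. Light esters evaporate, and fatty acid ethyl esters tend to leave with the oil. To erase the contrast, however, processing would have to strip both powders nearly to background. Seed solids and residual oil retain volatiles, and SPME is sensitive to these compounds, so smaller peaks are more likely than none. The white pressings could also have fermented while awaiting drying. A short delay would add some of the same compounds, but matching a full red fermentation would probably take prolonged damp storage, which nothing you describe suggests.

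I also considered whether fibre bleed or carryover could supply misleading peaks. Fifteen minutes at 250 °C should clear nearly all of these analytes from a conditioned fibre, and randomisation keeps any residue from consistently favouring one powder. Bleed gives mostly siloxanes, which your spectra and retention indices will readily distinguish. An empty vial run after a red sample would confirm that the contribution is small.

You should therefore see larger ethyl ester and fusel alcohol areas in the red powder, with small or undetectable peaks in the white. Look particularly at the isoamyl alcohols, 2-phenylethanol, and ethyl hexanoate, octanoate and decanoate. Your plan suits that comparison, provided you compare each compound with itself across powders, since fibre uptake and detector response differ between compounds.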